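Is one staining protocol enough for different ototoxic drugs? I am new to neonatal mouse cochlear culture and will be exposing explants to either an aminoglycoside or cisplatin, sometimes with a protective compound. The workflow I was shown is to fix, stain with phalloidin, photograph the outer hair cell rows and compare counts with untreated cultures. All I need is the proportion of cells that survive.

The standard shortcut treats each bundle as one surviving cell, and it fails when a bundle outlasts its cell body. This is called decapitation, and it pushes survival estimates upward. Even a preserved cuticular plate is no guarantee of a body underneath.

How much it matters depends on the drug. For two days at 5 μM, a rough expectation is 2% of cells with gentamicin, so phalloidin alone is a fair approximation. With cisplatin it is closer to 7%, and you should confirm the bodies, especially before claiming a small benefit or total protection.

To do that, co-stain for myosin VIIa and focus down from each bundle through successive confocal planes. Accept the cell only if bundle and body belong together, and list bodies without bundles separately. Use a fixed length, such as 220 μm, located 20% in from each end of the explant. At each location, report 100 times the treated mean divided by the control mean, scoring all compared groups identically.

Those percentages have little evidence behind them and are not established for adults or live animals. Run a double-labeled pilot whenever you change drug, dose or duration.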